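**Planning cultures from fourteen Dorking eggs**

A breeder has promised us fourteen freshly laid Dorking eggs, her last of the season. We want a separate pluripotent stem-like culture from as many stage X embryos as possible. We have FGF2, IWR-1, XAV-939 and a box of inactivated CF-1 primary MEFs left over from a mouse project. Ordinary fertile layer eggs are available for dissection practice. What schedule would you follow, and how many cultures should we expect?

Order STO fibroblasts before those eggs are collected. With the leftover MEFs you might finish with one or two cultures, because chicken blastoderm mostly differentiates on them in this medium, even with both inhibitors. With STO you can reasonably hope for ten or more. Dorkings may behave differently, and the evidence is limited, so use your practice eggs to verify the feeders and inhibitor doses.

Beforehand, expand STO in DMEM with 10% fetal bovine serum, give it two hours in 10 µg/mL mitomycin C, then wash and freeze it.

On the eve of dissection, thaw it into 24-well plates coated with 0.1% gelatin. Next morning, gently disperse each area pellucida into a separate well with IWR-1, XAV-939 and just 4 ng/mL FGF2. Refresh the medium daily. Two or three days later, lift colonies with five to seven minutes of Accutase and move them to 12-well STO plates.

Look for flat, SSEA-1-positive colonies with conspicuous nucleoli. Freeze some promptly and thaw a test vial, as you will have only several passages to work with.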